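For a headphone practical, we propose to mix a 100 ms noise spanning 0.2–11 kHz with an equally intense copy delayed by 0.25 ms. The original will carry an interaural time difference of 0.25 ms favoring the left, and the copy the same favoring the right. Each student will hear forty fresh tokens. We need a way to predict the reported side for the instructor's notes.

Adding a sound to its own copy makes level depend on frequency, so I checked whether one band could misrepresent the rest. That requires the stronger ear to alternate across the spectrum. It does at a 0.5 ms delay, where 500–750 Hz favors the lag but listeners choose the lead, probably by emphasizing timing during envelope rises.

In this proposal, however, the delay equals the interaural time difference. The two copies reach the right ear together, doubling the amplitude at every frequency. At the left ear they arrive 0.5 ms apart, and their sum can never exceed that. With no band favoring the left, the ordinary level comparison works. Compare the ears' long-term spectra and predict the right, lagging side.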